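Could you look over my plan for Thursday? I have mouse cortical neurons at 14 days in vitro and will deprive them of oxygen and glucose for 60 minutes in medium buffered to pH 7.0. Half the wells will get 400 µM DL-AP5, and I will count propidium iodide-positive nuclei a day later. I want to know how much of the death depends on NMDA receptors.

Switch to 50 µM D-AP5. Like glutamate, the L half of your mixture strengthens ASIC1a acid-sensing currents around pH 7.0 and might hide protection, although that consequence remains unproven. Blockers lacking this action can still drive up glutamate during deprivation and increase killing through ASIC1a. Therefore, run vehicle and D-AP5 both with and without the ASIC1a inhibitor psalmotoxin-1 at 100 ng/mL. Keep final pH matched within 0.02 units and measure medium glutamate. If D-AP5 helps only alongside the inhibitor, ASIC1a was probably obscuring the NMDA receptor component.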